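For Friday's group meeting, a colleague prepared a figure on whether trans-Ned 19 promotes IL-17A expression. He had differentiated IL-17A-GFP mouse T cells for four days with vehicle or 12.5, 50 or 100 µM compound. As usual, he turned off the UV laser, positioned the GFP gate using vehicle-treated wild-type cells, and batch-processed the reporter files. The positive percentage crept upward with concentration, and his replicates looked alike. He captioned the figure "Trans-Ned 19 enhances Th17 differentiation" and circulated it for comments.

Accepting this caption now could mean counting drug-loaded negative cells as IL-17A producers. Trans-Ned 19 can fluoresce into the GFP channel despite the UV laser being off. Such background would also rise with concentration and recur across replicates, so neither feature settles the question.

His wild-type control needs to receive every dose. He should repeat the experiment with wild-type cells at 0, 12.5, 50 and 100 µM, activated, washed and acquired like the reporters. Each reporter sample should then be scored against the 99.5th percentile of its same-dose wild-type partner.

Only one laboratory's evidence underlies this concern, so he should also test his original gate on the treated wild-type cells. If their positive fraction climbs as much as his figure does, background could account for the trend. If their signal stays put, his gate was adequate.

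An increase that survives may be real and deserves confirmation by ELISA and with BZ194 at roughly tenfold higher concentrations. He should measure division as well, because 50 µM trans-Ned 19 can slow it and 100 µM can stop it.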